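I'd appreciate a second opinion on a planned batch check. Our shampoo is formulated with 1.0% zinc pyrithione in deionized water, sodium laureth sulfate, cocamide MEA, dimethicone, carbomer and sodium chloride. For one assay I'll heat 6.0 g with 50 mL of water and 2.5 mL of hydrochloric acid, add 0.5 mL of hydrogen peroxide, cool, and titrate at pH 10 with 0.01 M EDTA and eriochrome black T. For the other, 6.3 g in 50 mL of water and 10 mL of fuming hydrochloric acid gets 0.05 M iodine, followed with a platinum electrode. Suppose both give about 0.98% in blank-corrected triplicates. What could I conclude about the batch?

Both titrations are most straightforward on zinc pyrithione powder or a simple aqueous dispersion. The EDTA method assumes that zinc is the only titratable metal, and the iodine method assumes that pyrithione is the only significant reducing agent. The question is whether your shampoo preserves those conditions.

For EDTA, calcium, magnesium or another zinc salt would count as active ingredient. Your titre should be about 18.5 mL, so a 5% error would need roughly 9 µmol of extra metal, equivalent to about 60 mg/kg of calcium in the shampoo. With deionized water and no listed divalent metal salts, that is unlikely, and impurities in the salt or surfactant should contribute less. Carbomer binds zinc far more weakly than EDTA does, while the acid and peroxide treatment releases the zinc and oxidizes the pyrithione that would otherwise compete for it.

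For iodine, two pyrithione molecules consume one I₂, giving a titre of about 3.9 mL. A 5% error would need around 10 µmol of additional iodine consumption. You have no sulfite, ascorbate or other thiol, and the largely saturated surfactants, dimethicone and carbomer should react very little during a prompt titration in acid. The platinum electrode also avoids having to see a colour change in a cloudy mixture.

Your formulation therefore meets the assumptions of both methods. Their agreement is meaningful because one measures zinc and the other measures unoxidized pyrithione, so substantial oxidative degradation would lower the iodine result alone. You can conclude that the sampled batch contains about 0.98% zinc pyrithione, or 98% of the intended amount, with zinc and pyrithione in the expected 1:2 ratio. It passes the content check provided your specification includes that value, as a typical ±5% or ±10% range would.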